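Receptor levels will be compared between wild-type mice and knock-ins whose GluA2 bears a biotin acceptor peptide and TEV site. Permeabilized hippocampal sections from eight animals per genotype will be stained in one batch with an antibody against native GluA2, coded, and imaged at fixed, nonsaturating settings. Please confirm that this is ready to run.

Staining variation between runs is the obvious worry, and the single batch disposes of it. The plan does compare a modified protein with its unmodified counterpart, which is risky wherever the assay detects them unequally. On Western blots, this very tag smears GluA2 and makes a normal amount appear reduced, for reasons still unknown.

That problem belongs to the blot, though, and you will measure the receptor in tissue. Immunostaining with an antibody against the native protein doesn't show the false deficit in this line, and it is the recommended independent measurement.

Go ahead as written. Measure the same regions in every mouse, subtract background, average the sections within each animal, and compare genotypes with the animal as the replicate.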